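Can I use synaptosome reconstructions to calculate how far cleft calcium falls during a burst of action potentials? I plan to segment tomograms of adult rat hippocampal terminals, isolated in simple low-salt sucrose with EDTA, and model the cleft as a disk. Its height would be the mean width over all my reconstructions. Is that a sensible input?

Split the reconstructions first by whether the postsynaptic membrane is sealed or an open patch. In preparations like yours, open clefts are around 40 nm, whereas sealed ones, like intact cultured synapses, are nearer 30 nm. Before replenishment, the concentration drop equals the moles removed divided by cleft area times width, so using 40 instead of 30 predicts a drop one quarter smaller. A pooled width makes depletion depend on your mix of terminals.

Measure both classes with the same landmarks and model each separately. For the physiological prediction, use intact synapses, or sealed terminals you have matched to them.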